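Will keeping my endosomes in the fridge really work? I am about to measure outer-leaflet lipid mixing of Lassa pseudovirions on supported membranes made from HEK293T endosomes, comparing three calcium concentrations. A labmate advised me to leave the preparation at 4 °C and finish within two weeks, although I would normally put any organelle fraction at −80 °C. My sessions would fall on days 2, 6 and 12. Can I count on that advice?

Yes. For these cells, these particles and this readout, refrigerated endosomes make fusion-competent membranes for two weeks. That is established in practice, and all three sessions fit. Expect activity to drop by about a quarter over the full period.

Your usual habit would cost you the preparation. After storage at −80 °C, endosomes give malformed membranes that no longer support fusion, although pseudovirions dock on them perfectly well. You could pass a binding check and then spend days suspecting your particles. Why freezing does this is unresolved, but the benefit of refrigeration does not depend on knowing.

Date the tube and tell anyone who handles it to keep it out of the freezer. On each day, make membranes, check that they look smooth, and measure the share of docked particles that fuse in your standard buffer. Run all three calcium concentrations beside that control, since assigning one concentration to each day would confuse calcium with storage time. Use those daily comparisons and do not add back 25%. Go ahead at 4 °C, and isolate again for anything after day 14.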